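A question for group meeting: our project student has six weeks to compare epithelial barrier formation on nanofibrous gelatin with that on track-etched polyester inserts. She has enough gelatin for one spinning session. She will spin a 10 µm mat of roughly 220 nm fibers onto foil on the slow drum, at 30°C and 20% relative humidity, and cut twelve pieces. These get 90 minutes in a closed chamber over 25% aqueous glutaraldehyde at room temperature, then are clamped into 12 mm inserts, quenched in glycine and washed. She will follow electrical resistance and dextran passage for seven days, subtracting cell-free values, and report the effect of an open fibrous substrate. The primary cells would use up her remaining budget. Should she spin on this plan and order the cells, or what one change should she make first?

Her conclusion depends on the mat still being open and fibrous when the cells arrive. Spinning at 20% humidity should give dry fibers, and gaps between 220 nm fibers should be small enough for epithelium to bridge. Glycine and washing address residual aldehyde. A 10 µm mat is fragile, but tears should show in the cell-free inserts.

I am less comfortable with the chamber. By mole fraction, 25% glutaraldehyde is about 94% water, so the enclosed air should approach 90% humidity or more. That can soften uncrosslinked gelatin enough for fibers to merge. Which acts first, water or crosslinker? Assuming a low water diffusivity of 10⁻¹³ square meters per second, a 110 nm radius equilibrates in under a second, whereas vapor crosslinking typically takes tens of minutes to hours.

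That leaves out the time needed to supply the water. Assuming 80% porosity and 2 square centimeters per piece, all twelve weigh about 6 mg and need only about 2 mg of water to soften. A liter of nearly saturated air holds around 18 mg, and the reservoir replenishes it. A large chamber might humidify slowly, but I cannot count on that for 90 minutes.

So there is a real risk of fusion into something like a film. A thin hydrated gelatin film could still pass ions and dextran and support cells, so subtracting blanks could yield convincing data about the wrong substrate. With one spinning session, she could not recover.

I would have her spin, but replace the vapor step with overnight immersion in about 1% glutaraldehyde in ethanol, made by diluting the stock 25-fold in absolute ethanol. At roughly 4% water, the fibers should swell little while crosslinking. She should treat an offcut first, soak it in medium at 37°C overnight, and confirm open fibers by electron microscopy before treating the rest and ordering cells. I am fairly confident this is the safer course.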